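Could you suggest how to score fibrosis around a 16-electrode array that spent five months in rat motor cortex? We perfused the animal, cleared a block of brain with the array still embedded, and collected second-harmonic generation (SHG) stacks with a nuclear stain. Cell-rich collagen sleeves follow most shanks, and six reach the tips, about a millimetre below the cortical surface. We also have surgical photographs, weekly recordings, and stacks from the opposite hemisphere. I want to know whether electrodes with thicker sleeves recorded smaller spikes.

You can score these sleeves as encapsulation in the usual way. Tip collagen becomes ambiguous when an array is pulled out, because normal pia can come away and settle over tips that had been in cortex. That calls for matching the tissue's vessels to a pre-insertion photograph. Your array was fixed and imaged inside the brain, so there was no withdrawal to rearrange the tissue.

1. Set a collagen threshold using the opposite hemisphere at comparable depths, since signal weakens deeper in the block.
2. Measure sleeve thickness in several directions around each recording tip and average it, without looking at the recordings. Enter zero for bare tips, and leave out the walls of ordinary passing vessels.
3. Take each electrode's spike amplitude from the last few sessions, which are closest in time to the histology. List silent channels separately so that they remain in the report.
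4. Plot amplitude against thickness and calculate a rank correlation.

Treat the association as descriptive, because these are neighbouring electrodes in a single animal.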